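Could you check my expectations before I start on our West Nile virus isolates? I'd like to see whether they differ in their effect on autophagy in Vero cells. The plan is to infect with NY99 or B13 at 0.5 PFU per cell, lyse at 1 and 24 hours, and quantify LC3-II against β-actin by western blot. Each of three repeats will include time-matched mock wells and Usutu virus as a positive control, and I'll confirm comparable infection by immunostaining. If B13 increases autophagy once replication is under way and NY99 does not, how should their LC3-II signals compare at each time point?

Let's start with what the LC3 blot relies on. It was developed in cultured mammalian cells, and it needs an antibody that recognises their LC3, working machinery to attach LC3 to lipid, and a stable loading reference. Vero cells are primate cells with well-conserved LC3 and a functioning autophagy pathway. Their lack of type I interferon production doesn't prevent lipidation. Actin should also be a reasonable reference at 24 hours after this modest inoculum, generally before extensive cell destruction.

Next we ask whether enough cells are infected to shift a whole-well lysate. At 0.5 PFU per cell, roughly 40% are infected initially, with some spread by 24 hours. If only that 40% responded, a threefold rise within them would still give about 1.8-fold overall. Uninfected neighbours will soften the difference but should not hide a substantial one, and the immunostaining will tell us whether the isolates are comparable.

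We should also consider that LC3-II is both made and destroyed, so blocked degradation can raise it. Here, though, we are predicting the band from an assumed increase in autophagy. For that prediction to fail, B13 would have to speed clearance enough to cancel the extra formation, or NY99 would have to block clearance separately. Nothing given suggests either, and induction usually enlarges the LC3-II pool. If we later want to argue from the band to increased flux, we can add wells with and without bafilomycin A1 for the last few hours.

So at 1 hour, before replication is established, we expect LC3-II relative to actin to be similar for B13, NY99 and mock. At 24 hours, we expect B13 to be higher than both NY99 and its time-matched mock, with NY99 staying near mock. Usutu virus should also be elevated at 24 hours, although it needn't match B13 in size.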